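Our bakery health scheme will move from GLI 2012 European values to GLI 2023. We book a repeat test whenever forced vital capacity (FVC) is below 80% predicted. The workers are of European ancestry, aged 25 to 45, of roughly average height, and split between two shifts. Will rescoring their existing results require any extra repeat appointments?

You are replacing a group's own curve with a pooled one, and pooled curves can stray where one group takes over the data. GLI 2023 keeps its group weights constant, and probably for that reason follows the European-heavy mix upward in old age. At average height, its FVC exceeds the 2012 European prediction after about 78 in women and 91 in men, pushing percentages down.

To create extra repeats, the new prediction would have to be the larger one. Your workers are decades short of that point. In young and middle-aged adults it is smaller than the European value, so the same litres give a higher percentage. Nobody who reached 80% before will drop below it. Rescore as usual and keep your present appointment allowance, which may now leave some slots free.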